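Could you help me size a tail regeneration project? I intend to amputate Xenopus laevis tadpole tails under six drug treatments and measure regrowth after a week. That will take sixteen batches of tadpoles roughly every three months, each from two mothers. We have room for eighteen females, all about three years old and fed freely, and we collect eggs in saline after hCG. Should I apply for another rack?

Try changing the injection schedule first. One induction per cycle gives eighteen clutches, and you need thirty-two. Females injected again a week later lay roughly the same number of eggs, so your frogs could supply thirty-six clutches.

Get approval to give 500 U hCG, repeat it seven days afterwards, and then allow the normal three months off. Include the welfare cost in your application: there is one more procedure, and corticosterone secretion roughly doubles after it, against a rise of about half after the first. It returns to baseline before the next round.

Expect the second clutch's cleavage proportion to be around two-thirds of the first's, although the repeat injection may not be to blame. For several sessions, fertilise separate second clutches and rested females' clutches with one sperm preparation. If there is a shortfall, inseminating half as many eggs again is worth trying.

Whether later development is affected remains open, so spread each clutch across all treatments and compare untreated regrowth between clutch types. Hold off on the rack and pilot the paired injections.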